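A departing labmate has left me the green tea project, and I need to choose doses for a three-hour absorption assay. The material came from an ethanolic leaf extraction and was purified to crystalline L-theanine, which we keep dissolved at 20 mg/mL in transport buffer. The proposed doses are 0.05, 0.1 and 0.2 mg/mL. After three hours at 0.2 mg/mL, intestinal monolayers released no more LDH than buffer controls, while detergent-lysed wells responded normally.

A rushed verdict would reject this tolerance test because of the words "ethanolic leaf extraction", and cost me a plate of mature monolayers. The worry belongs to mixtures that still contain hydrophobic plant constituents when they enter aqueous medium. Those may precipitate at the top dose, leaving it apparently harmless while weaker doses injure membranes.

What reaches my cells is one purified, water-soluble amino acid. Our stock holds it in the very same buffer at a hundred times the highest working concentration. Its extraction history gives me no reason to expect precipitation, and halving the dose will halve the exposure.

That lets me read the result in the normal way. I subtract the buffer signal from both the treated and lysed signals, divide the first difference by the second, and multiply by 100. There is essentially no added release, so 0.2 mg/mL passes a conventional 10% cutoff and covers the two smaller doses. I'll keep the exposure at three hours and set up the absorption assay as proposed.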